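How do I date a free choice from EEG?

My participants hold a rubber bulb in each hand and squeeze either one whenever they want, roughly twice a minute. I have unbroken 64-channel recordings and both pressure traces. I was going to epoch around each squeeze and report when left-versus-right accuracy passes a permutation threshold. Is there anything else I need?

Yes, you need a forward test. Squeeze-locked accuracy can climb simply because EEG remembers its state, so your onset may only reflect relaxation time. Permutation leaves that unchecked.

Step through the waits at fixed intervals, using past data to predict left, right or nothing within several horizons. Keep natural class proportions, and claim only horizons where EEG improves held-out log loss for the hand chosen.

Check your epoched curve against a simulation with the same dynamics, where an independent random gate permits squeezes at your observed rate. So far, only simple models support this recipe.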